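Anyone monitoring stored algae might assume that a good dark-adapted fluorescence ratio means they are photosynthesizing. The ratio measures only potential efficiency, however, and can remain high when electron transport under light has become undetectable.

Neuroscientists face a similar gap. Two proteins of the release machinery still give a proximity signal at synapses silenced by cutting a third, probably because they form an incomplete complex. In each case, the measurement asks less of the system than the real task does.

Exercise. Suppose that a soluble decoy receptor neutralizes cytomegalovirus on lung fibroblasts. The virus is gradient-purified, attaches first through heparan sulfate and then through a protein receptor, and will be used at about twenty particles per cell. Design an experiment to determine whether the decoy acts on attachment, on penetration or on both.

Solution. Attachment has an easy stage and a harder one, and testing only the easy stage exaggerates how much survives. The conventional assay on ice resembles testing algae in darkness, and a tethered particle resembles the incomplete complex. Relying on it could assign the whole effect to penetration.

Unchanged cold binding does not exclude an attachment block: a decoy can have no effect on ice and halve particles per cell at 37°C. Missed receptor binding is a plausible but unproven explanation.

Run both temperatures, with buffer and inactive protein controls. Give the warm cells pretreated virus for 20 minutes, then medium with the same treatment for 100 minutes, and fix. Count surface and internal particles, labeling capsid and envelope separately to identify penetrated capsids. Calculate treated-to-control ratios for total particles (A) and penetrated fraction (P). Low A suggests impaired attachment, low P suggests impaired penetration, and both can occur together.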